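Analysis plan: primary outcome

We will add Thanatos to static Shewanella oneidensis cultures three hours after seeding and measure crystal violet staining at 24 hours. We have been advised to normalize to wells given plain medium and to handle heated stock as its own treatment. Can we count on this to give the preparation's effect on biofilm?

Yes. Dividing by wells given an equal volume of plain medium measures the whole preparation's effect, though it does not isolate infection. Heated stock may itself raise biofilm, so dividing by it could conceal stimulation or inflate a reduction. Since labs' results differ, we will check ours in three independent experiments, reporting live/plain and heated/plain from each experiment's blank-corrected means. If heated/plain is consistently near one, either baseline is adequate. Otherwise, we will add live/heated as a secondary result and base our conclusion on live/plain.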